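To edit a population of bacteria, microbiologists often let donor cells hand over the necessary DNA by mating. Crowding in extra donors can lower the yield. The usual vectors omit a natural gene that limits repeat encounters, and recipients can die from being mated with again and again.

Plant scientists deliver gene-silencing constructs by soaking sprouted gourd seeds in a bacterial suspension. A fairly thin suspension silences many more seedlings than the thick one used on leaves, possibly because overload provokes stress or defences. In each case, whatever delivers the instruction can also trouble the recipient.

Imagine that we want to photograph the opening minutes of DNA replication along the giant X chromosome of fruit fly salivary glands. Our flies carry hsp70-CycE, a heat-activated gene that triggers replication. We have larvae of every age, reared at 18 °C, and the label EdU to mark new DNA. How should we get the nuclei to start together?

Once more, a single treatment both gives the order and taxes the cells that must obey it. Raise such a treatment far enough and the cost can outgrow the benefit. Warmth stands in for the bacteria here, and a shared start for successful delivery. Too much could leave us photographing assorted stages and calling them all the beginning. The mechanisms differ, however: mating can be rescued with a protective gene, whereas the flies, like the seeds, need a smaller dose.

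Fly researchers customarily shock at 37 °C, which makes these nuclei start late and at scattered times. The probable reason is that heat halts most gene transcription, and cells recover unevenly. Use 35 °C for 30 minutes. Choose larvae on the verge of pupating, whose own rounds of replication have largely finished, and rest them at room temperature afterwards. Dissect 70–90 minutes after the pulse, label for 7–10 minutes, and fix immediately.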